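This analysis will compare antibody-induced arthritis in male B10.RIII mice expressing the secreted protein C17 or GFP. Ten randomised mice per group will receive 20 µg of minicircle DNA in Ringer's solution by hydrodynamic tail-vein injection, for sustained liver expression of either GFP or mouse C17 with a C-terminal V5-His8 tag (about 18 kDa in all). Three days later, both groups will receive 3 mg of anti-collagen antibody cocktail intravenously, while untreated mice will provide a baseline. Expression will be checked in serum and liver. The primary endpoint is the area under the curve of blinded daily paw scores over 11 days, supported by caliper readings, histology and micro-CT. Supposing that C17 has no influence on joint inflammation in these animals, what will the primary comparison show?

If C17 has no influence on joint inflammation, the groups can differ systematically only through something else that separates them. Both receive the same mass of minicircle DNA, the same hydrodynamic injection and the same antibody dose. The transient liver injury and acute-phase response caused by the injection are therefore shared, and will be subsiding by day three. The remaining differences are the tag and the GFP.

The V5-His8 tag circulates only in the C17 group, so any anti-inflammatory action it had would be credited to C17. Polyhistidine binds metal ions, and V5 is a foreign epitope. To reduce paw scores, however, the tag would have to interfere substantially with complement, Fc receptors or neutrophil recruitment in disease driven by 3 mg of antibody. Even a generous serum level of 1 to 10 µg/mL corresponds to only roughly 0.06 to 0.6 µM, far below the metal-binding capacity of albumin. V5 has no established immunosuppressive activity, and any antibody response to it would develop after arthritis had begun. Protection by the tag is therefore very unlikely.

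GFP is also foreign and could provoke a T-cell response against expressing hepatocytes. To distort the comparison, that response would have to alter inflammation in distant joints appreciably within 11 days. Since GFP is intracellular and the arthritis depends on transferred antibody and innate effectors, any such effect should be small beside ordinary variation between mice.

The primary comparison should show no meaningful difference in the area under the paw-score curve. Both groups should develop arthritis within a few days of receiving the cocktail and follow similar courses, while untreated mice remain near zero. Caliper readings, histology and micro-CT should agree, even with C17 expression confirmed in serum and liver.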